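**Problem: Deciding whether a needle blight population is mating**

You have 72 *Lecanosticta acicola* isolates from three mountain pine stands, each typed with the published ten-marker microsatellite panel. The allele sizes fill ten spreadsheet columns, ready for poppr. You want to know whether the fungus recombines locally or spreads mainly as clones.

**Remedy:** Reduce the table to eight columns first. In the reference assembly, MD11 sits inside MD1 and MD6 overlaps MD10. Each pair is inherited together, yet the permutation test shuffles its members separately, so the standardized index of association (r̄d) can suggest clonality despite random mating. Clone correction does not cure this.

Keep the more reliably scored member of each pair. Redefine genotypes, clone-correct, and run `ia` with 999 permutations. Repeat using the other members, which should agree. Significance that requires both members of a pair points to redundant markers.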